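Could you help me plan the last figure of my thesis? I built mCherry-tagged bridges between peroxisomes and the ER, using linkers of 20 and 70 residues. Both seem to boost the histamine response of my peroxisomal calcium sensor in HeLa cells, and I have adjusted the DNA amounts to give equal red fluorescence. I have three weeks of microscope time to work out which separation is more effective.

Spend that time on a rescue experiment, because two bridges that boost uptake may differ once native tethering is removed. Test both, plus a non-bridging control, in ACBD5-depleted and control-siRNA cells. Confirm knockdown and test the bridge-by-depletion interaction, counting transfections as replicates.

Also replace your total red fluorescence criterion. Linkers can affect delivery to peroxisomes and their clustering near the nucleus, so match cells on peroxisomal mCherry and organelle position. Credit separation only if electron microscopy confirms different gaps, with targeting, position, contact extent and cytosolic responses comparable.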